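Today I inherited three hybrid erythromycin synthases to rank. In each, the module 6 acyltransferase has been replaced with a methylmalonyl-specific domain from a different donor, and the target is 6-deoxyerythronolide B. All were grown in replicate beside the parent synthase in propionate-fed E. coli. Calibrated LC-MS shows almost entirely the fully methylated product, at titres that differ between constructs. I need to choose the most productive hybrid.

Could the feed be misleading me? It could if these were malonyl-specific swaps, because scarce malonyl-CoA can make a good domain yield mostly methyl product. I would then add MatC, MatB and malonate before judging. But these domains use methylmalonyl-CoA, as do all the other extension modules, and propionate supplies it. The methylated product is the intended one.

I will use the existing data, express each mean titre as a fraction of the parent's, and choose the highest, treating differences within replicate scatter as ties.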